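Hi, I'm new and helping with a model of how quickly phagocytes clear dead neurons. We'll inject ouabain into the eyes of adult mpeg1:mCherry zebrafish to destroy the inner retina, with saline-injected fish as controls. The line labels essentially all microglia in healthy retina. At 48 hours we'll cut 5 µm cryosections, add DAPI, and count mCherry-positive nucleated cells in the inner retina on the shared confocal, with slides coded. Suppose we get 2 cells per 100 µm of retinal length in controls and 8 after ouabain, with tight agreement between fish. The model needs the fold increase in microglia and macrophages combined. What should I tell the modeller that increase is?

Dividing eight by two gives four, but what you counted was red profiles containing DAPI. For that to equal the increase in phagocytes, a phagocyte must have the same chance of being counted in both groups. Coded slides guard against your expectations, and saline controls account for the needle. Counting per length also avoids most of the distortion from a retina that swells or thins. Tight agreement, however, cannot expose an error shared by every injured fish.

Think first about what gets labelled. The line marks nearly all microglia in healthy retina, which supports your two. After ouabain, the population can include newly arrived macrophages, and activated cells may change their reporter expression. Any that are too dim would be missing from your eight, and the healthy retina tells us nothing about how many. An independent leukocyte stain such as L-plastin would reveal them, provided neutrophils are excluded. The reporter can also mark some adult lymphocytes, though these are unlikely to dominate so early.

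Now think about what counts as nucleated. Activated phagocytes become large and swallow dead neurons, whose DNA still takes up DAPI. One cell could therefore appear nucleated in several 5 µm sections, although its own nucleus occupies only one or two. Controls have few such corpses, so this would inflate the ratio. The two errors pull in opposite directions, and we cannot assume they cancel.

Tell the modeller that mCherry-positive profiles rose fourfold, but the combined fold increase is not yet established. A real rise is very likely, though its size risks being wrong in either direction. Before supplying that number, recount both groups with L-plastin plus a neutrophil marker to exclude neutrophils, and count only each cell's own intact nucleus, where it first appears in consecutive sections.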